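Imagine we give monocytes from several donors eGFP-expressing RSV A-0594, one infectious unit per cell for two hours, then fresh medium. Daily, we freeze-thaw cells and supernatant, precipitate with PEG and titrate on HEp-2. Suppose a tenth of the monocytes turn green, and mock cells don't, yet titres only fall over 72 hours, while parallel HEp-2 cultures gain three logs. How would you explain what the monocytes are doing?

The two readouts measure different stages. Green fluorescence that develops over time indicates entry and viral gene expression, whereas a rising titre also requires assembly of infectious particles. Engulfed eGFP from the inoculum could give some signal, but it should be faint, punctate and fading, unlike the bright cytoplasmic signal of infection.

The main question is whether leftover inoculum could hide production. Take a million monocytes, a million input units and 100,000 green cells. If roughly 1 to 10% of the input remains after the medium change, you start with 10,000 to 100,000 units, which decay substantially each day at 37°C. Just ten units per green cell would add a million, and even one per cell should interrupt the decline by the later samples. A trickle could be hidden, but substantial production could not. Freeze-thawing and PEG lose some infectivity, but similar losses apply at each time point, and the HEp-2 cultures show that the procedure detects growth. Harvesting cells too means that retained infectious virus should be counted.

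I also considered whether the reporter handicaps the virus. An extra gene can slow replication modestly, but this virus gains three logs in HEp-2. The tag would have to impose a severe, monocyte-specific block while still being expressed there, which is unlikely.

The likeliest explanation is abortive, or at most very poorly productive, infection. RSV enters and expresses its genes in about a tenth of the monocytes, but they yield little or no infectious progeny, and the falling titre mostly reflects loss of the inoculum. These data don't locate the block, which could involve interferon-driven restriction, poor genome replication or assembly, or early cell death. To narrow it down, I would follow genomic RNA, surface F protein and viability in the green cells, with a cell-free decay curve alongside to help bound any residual production.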